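When you make an α-methyl enone by aldol addition, acetylation and DBU elimination, don't assume that the elimination funnels everything to the E alkene. Enolization temperature can decide the final geometry. With complex polyketide ethyl ketones, LiTMP in THF and a saturated aldehyde, warming above −30 °C during enolate formation gives about 3:1 E/Z after elimination, whereas warming only to −50 °C gives excellent E selectivity. This rests on few examples, so take the ratio as a rough guide.

The cause is unknown. It isn't established that recooling or extra DBU repairs an overwarmed run, so keep the enolate cold from the start and monitor the internal temperature.

These conditions work:

1. Add LiTMP (2 equivalents) dropwise to the ketone in THF at −78 °C. Stir for 30 minutes, then warm to −50 °C for 20 minutes.
2. Recool to −78 °C and add the aldehyde (1.5 equivalents) dropwise. After 2 hours, quench with aqueous bicarbonate and chromatograph, pooling the diastereomers.
3. Acetylate with acetic anhydride (4 equivalents) and DMAP (5 equivalents) in THF at 0 °C for 30 minutes. Quench with pH 7 buffer and purify.
4. Stir with DBU (35 equivalents) in THF overnight at room temperature. Quench with pH 7 buffer and purify.

Expect roughly 60% overall on a small scale. The cold sequence also works with an enal. Protect a homoallylic alcohol on the enal as a TBS ether, because a benzoate eliminates with DBU to give a triene. Later removing that TBS while sparing secondary TBS ethers can cost roughly half the material. Protect a remote alcohol on the ketone as a silyl ether, because an acetate or carbonate there leads to degradation during the aldol step.

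Don't treat −50 °C as an optimum or −30 °C as a sharp threshold. Selectivity between them isn't established, and neither is the effect of warming with enals, or with other bases or simpler ketones.

For any new substrate or base, therefore, run the cold sequence on a small scale beside a run that differs only in warming the enolate above −30 °C. Carry both through elimination and measure E/Z by crude NMR. If both give clean E, temperature matters little over that range. If both give similar mixtures, examine the substrate and the elimination conditions, but don't rule out that −50 °C is already too warm. If the warm run gives more Z, hold the enolization to the cold schedule in every batch.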